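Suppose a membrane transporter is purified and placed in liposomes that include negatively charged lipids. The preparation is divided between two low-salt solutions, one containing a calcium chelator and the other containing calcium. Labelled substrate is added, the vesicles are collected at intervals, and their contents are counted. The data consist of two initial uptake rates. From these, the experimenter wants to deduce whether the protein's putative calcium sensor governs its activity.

Label is counted only if the protein moves it and the vesicle retains it. Hence, signal equals transport multiplied by retention. Chelation strips divalent counter-charges from anionic lipids, apparently compromising retention in low salt, so calcium can raise the signal without changing transport. To isolate transport, retention must be equalised. Supply about 1.5 mM free Mg²⁺ in both solutions, using total Mg = free + total EGTA × free/(apparent Kd + free) for the calcium-free one. A sensor-deleted construct tests this assumption. If calcium stimulates it equally, the difference cannot be assigned to the sensor.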